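Someone imaging rarely firing neurons would naturally assume that a more sensitive calcium indicator gives a truer picture. I read, however, that in the mouse dentate gyrus, strong expression of slow, sensitive indicators makes neurons more excitable, possibly by buffering calcium, and can provoke seizures. What I take from this is that a strong signal says nothing about whether the probe has left its target alone.

That brings me to my next job.

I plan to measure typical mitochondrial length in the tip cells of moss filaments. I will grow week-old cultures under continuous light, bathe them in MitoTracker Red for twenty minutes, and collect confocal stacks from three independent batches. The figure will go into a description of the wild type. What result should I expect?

All my specimens will contain a probe, yet I intend to call them ordinary. If living material responds to being labelled, each batch will respond alike and the error will look like precision. My dye stands where the indicator stood, with organelle shape in place of firing, so I might describe a stained appearance as the wild type.

The neurons cannot tell me which way I would err. In Arabidopsis, though, MitoTracker Red can make mitochondria appear larger and longer than genetic markers do, by an unproven mechanism. For moss, I can only suspect that my lengths will be high. I will take the baseline from an unstained line expressing matrix-targeted GFP. Since the mouse indicator is itself genetically encoded, I will also confirm it with an outer membrane reporter. Before trusting any dye values, I will compare stained and mock-stained reporter filaments, handled identically and both measured in the GFP channel.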